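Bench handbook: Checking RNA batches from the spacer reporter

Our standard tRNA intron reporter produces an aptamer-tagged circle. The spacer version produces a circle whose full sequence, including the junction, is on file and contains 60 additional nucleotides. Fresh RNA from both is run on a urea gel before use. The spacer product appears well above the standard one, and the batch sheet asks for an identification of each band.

These bands arise when excised introns are ligated into circles. When variants differ only by substitutions, residual folding can mimic extra length, and interpretation must await junction sequences. This circle is already known to be 60 nucleotides longer, so read the gel normally.

1. Run earlier verified batches alongside, because linear markers do not size circles accurately.
2. Confirm that each fresh product migrates with its reference, which catches sample swaps.
3. Record the upper band as the longer spacer circle, since the insertion accounts for its slower migration.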